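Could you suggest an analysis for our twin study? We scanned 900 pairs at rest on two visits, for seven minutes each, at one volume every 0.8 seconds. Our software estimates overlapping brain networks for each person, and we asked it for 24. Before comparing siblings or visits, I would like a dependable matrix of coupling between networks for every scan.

Refit with stochastic PROFUMO (sPROFUMO) at 100 and 150 modes, keeping 24 as a reference. A broad network contains parts that fluctuate differently, and giving them one time course probably creates false edges that differ even between twins. Larger fits retain the broad networks and add overlapping modes for those parts. Expect sparser matrices that agree much better across people, even from seven minutes.

1. Smooth to about 5 mm FWHM before fitting.
2. Count the non-empty, non-artefactual modes in the group and in individuals. Classic PROFUMO may leave only about 40, and changing version may not be enough. Use everyone, keep cortical and subcortical smoothness uniform, and skip subject-level SVD reduction.
3. Match maps to the reference, retaining the unmatched modes too.
4. Calculate partial correlations with Tikhonov regularisation of 0.01, apply z = atanh(r), and correlate upper triangles between unrelated participants.
5. Choose the size by predicting a trait outside your main question, keeping families within cross-validation folds.

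The group prior could also inflate agreement. Re-estimate time courses without it, and confirm that half-scans still identify their owners.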